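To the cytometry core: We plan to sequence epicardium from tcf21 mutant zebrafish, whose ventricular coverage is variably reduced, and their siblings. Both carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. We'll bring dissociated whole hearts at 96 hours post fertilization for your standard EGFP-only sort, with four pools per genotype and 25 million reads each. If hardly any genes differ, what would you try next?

Reply: We'd start with the step where material is thrown away unexamined for missing a perfect score. If the imperfect cases include the ones that hold the answer, no effort downstream will recover it. Maize geneticists can lose the true fertility-restoring gene by requiring its mutation in every fertile plant, when a few plants owe their fertility to another mutation.

Our standard sort is similarly unforgiving about red. With your reporters at that age, some ventricular epicardial cells have a low mCherry signal, whose source is unknown. Rejecting them depletes the region that your mutation affects, and probably enriches the outflow tract, which it apparently spares. You could wrongly decide that tcf21 does little to epicardial expression.

Before buying more reads, and ideally before the first sort, image both genotypes confocally and map the double positives in individual optical sections. If they're epicardial, we'll keep them in the gate or give them a separate tube. Bring nonfluorescent and single-colour hearts for setup, and check afterwards that sarcomeric transcripts are depleted relative to red-only cells. We'll record each sample's double-positive fraction, because regional shifts can also mimic expression changes. Where possible, match ventricular coverage between genotypes, confirming that the mutants you select still show the phenotype.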